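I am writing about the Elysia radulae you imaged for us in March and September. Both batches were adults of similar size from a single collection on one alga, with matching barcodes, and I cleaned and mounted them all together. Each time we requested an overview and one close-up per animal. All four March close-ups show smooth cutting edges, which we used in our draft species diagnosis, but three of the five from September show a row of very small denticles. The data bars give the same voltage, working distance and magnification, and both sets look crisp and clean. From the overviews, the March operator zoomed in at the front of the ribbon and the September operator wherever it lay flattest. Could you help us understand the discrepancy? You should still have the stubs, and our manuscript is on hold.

The likeliest explanation is that we photographed different parts of the ribbon. A single Elysia radula can carry both smooth and denticulate teeth, and the working tooth at the front can be smooth even when an older one in the descending limb has denticles. Wear may contribute, but the pattern need not follow tooth age. The March close-ups sampled only the front, while choosing the flattest area in September would have sampled a mixture of positions. Please leave smooth cutting edges out of the diagnosis until we have checked.

The other serious possibility is orientation. A row of tiny denticles can be hidden behind the blade when the tooth is rolled slightly, and teeth at the bend often lie awkwardly. Your shared preparation and the matching settings make a cleaning or instrument difference unlikely, and there is little reason to suspect two species.

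The quickest test is to put a March stub back in and follow the ribbon from the fully formed, unused teeth of the ascending limb, through the leading tooth, to the end of the descending limb. We would image each accessible tooth at the original settings, rotating to expose the cutting edge and trying two or three tilts before accepting it as smooth, with a denticulate September specimen as a control. Differences between well exposed teeth indicate variation within the radula, whereas denticles that appear on the same tooth when tilted indicate orientation. Meanwhile, you could mark each September close-up on its overview, to see whether the two smooth ones also came from the front.

We should then survey all nine animals this way, scoring each tooth by position as denticulate, smooth or unscorable. If teeth are obscured, a spare radula mounted on its side would be the fallback. Report how many scorable teeth are denticulate per limb, and call an animal smooth only if neither limb shows denticles. I would attribute the pattern to wear only if unused teeth are consistently denticulate and used ones smooth.

If you send the specimen numbers, we can locate the stubs and arrange the session. Should both states occur together, suitable wording would be "cutting edge smooth or finely denticulate within one radula", with both illustrated and tooth position stated in each caption. The diagnosis should then rest on other characters, such as tip shape, dorsal vessels, reproductive anatomy and DNA.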